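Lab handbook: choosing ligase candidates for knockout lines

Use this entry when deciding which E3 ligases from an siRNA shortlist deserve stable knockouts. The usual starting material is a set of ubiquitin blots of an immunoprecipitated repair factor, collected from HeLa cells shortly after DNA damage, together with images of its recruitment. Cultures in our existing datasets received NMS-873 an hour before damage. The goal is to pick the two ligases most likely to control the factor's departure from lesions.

1. **Establish the response without inhibitor before ranking anything.** Prior p97 inhibition, like proteasome inhibition, can flatten induced ubiquitylation, probably by sequestering ubiquitin. With the control already suppressed, depleting the true ligase may appear to do nothing.
2. **Find the early peak using denaturing lysis and nuclease.** These preserve conjugates and recover chromatin-bound protein.
3. **Compare vehicle with the old pretreatment, with and without damage.** Published experience is mixed and covers few substrates, so check ours. Include a second induced substrate and ideally free ubiquitin to assess general depletion.
4. **Repeat the knockdowns drug-free if pretreatment weakens induction.** Rescaling cannot recover a missing response.
5. **Rank by lost induction.** Divide ubiquitin by recovered factor, normalize to undamaged vehicle with control siRNA, and subtract each undamaged value from its damaged partner. Do not substitute focus brightness, because a retained factor may carry less ubiquitin.
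6. **Knock out the two candidates that most reproducibly reduce induction.** Test departure with a validated ubiquitylation-deficient factor and wild-type rescue as well, because ligases have other substrates.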